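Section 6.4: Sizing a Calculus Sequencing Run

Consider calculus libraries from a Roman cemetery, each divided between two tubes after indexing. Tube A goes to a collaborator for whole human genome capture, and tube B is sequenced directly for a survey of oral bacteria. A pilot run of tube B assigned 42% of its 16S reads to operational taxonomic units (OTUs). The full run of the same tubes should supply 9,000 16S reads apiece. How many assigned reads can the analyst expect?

Multiply the expected count by the pilot rate: 9,000 × 0.42 gives about 3,800 assigned reads per library.

This calculation would be too optimistic for reads obtained after whole human genome capture, which can roughly halve the assignment rate in calculus even while the 16S proportion holds steady. Tube B, however, never meets the baits. Its pilot and its full run sample the same unenriched material, so the pilot rate applies without correction. Keep the pipeline unchanged, sequence as planned, and set the rarefaction depth from the assigned counts as usual.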